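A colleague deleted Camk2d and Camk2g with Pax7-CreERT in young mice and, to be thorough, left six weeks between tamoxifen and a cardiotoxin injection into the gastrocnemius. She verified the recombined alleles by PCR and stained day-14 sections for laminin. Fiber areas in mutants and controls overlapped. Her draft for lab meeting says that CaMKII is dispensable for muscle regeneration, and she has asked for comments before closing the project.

The conclusion is premature because nothing shows that repair began without CaMKII. Quiescent satellite cells may retain it for at least three months after recombination, so even six weeks is no assurance. That persistence rests on preliminary evidence, but a blot of freshly isolated cells at her injury time would test it directly.

The repeat should use regeneration itself to clear the protein. Starting at four weeks of age, all mice, including Cre-only controls, should receive six daily tamoxifen doses and then weekly doses through experimental week 8. Cardiotoxin at that point drives proliferation and rebuilds fibers from mutant nuclei. At week 16, she should confirm protein loss by western blot of myoblasts from the injured muscles of animals set aside for this purpose, also recording baseline fiber size and Pax7 counts. She can then injure the same muscle again in the rest and measure complete sections at week 18.

Six to eight mice per group is sensible for a modest effect. Smaller fibers would implicate CaMKII without proving a stem-cell-specific role.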